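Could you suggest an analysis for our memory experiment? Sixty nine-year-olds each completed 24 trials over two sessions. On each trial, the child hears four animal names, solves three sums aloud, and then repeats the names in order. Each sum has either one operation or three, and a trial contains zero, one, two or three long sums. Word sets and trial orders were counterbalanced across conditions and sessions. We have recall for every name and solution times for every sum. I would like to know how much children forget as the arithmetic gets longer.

Children tend to remember the answer to a multi-step sum less well than the answer to a short one, even though its retention interval only begins once it has been computed. This matters when they recall their own answers from lists with a fixed mix of lengths. The easier answers then tend to wait longest, which can hide forgetting unless the cost of an answer's own sum is estimated separately.

Your children recall animal names, all heard before any arithmetic starts. No memory item is produced by a sum, so there is no such cost to separate. You can compare your conditions directly.

1. Score each name as correct if it is recalled in its original position.
2. Check arithmetic accuracy in each condition, to confirm that children kept working on the sums when they became harder.
3. Tabulate recall by the number of long sums, the name's position and the session.
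4. Fit logit(probability correct) = child intercept + position + session + d × number of long sums. Treat position as categorical, and allow for the four names sharing a trial with a random trial intercept.
5. Report d with its confidence interval. A negative value indicates forgetting, and exp(d) is the factor by which the odds of recall change when one short sum is replaced with a long one. For a rate per second, use the trial's total solution time in place of the count.
6. Inspect the slope in each position and session before pooling. Children often improve with practice, and the slope may change too.

Describe the result as forgetting due to additional processing. Longer sums bring both more delay and more interference, so this design cannot attribute the loss to time alone.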